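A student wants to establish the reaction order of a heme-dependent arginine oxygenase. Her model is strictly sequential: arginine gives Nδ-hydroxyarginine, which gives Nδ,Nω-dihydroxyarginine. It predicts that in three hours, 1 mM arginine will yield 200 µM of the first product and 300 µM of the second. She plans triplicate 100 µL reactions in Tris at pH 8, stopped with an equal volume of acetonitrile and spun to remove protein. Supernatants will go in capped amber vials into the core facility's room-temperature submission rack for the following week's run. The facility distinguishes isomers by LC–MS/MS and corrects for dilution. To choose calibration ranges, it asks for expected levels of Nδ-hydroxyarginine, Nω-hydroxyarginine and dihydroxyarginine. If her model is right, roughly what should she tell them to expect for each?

At the moment of quenching, her model gives us 200 µM Nδ-hydroxyarginine, 300 µM dihydroxyarginine and no Nω-hydroxyarginine, since the first hydroxylation is always at Nδ. The acetonitrile halves those concentrations in the vial, but the facility corrects for that, so we shouldn't halve them ourselves. Continued turnover is unlikely after precipitation and spinning, and the method separates the isomers, so neither changes our expectation.

But will the vials still hold that mixture when they are injected? The calibration standards will presumably be fresh or stored cold, whereas her samples will have spent about a week at room temperature, in mildly alkaline solution, under air, possibly with traces of heme or iron from the enzyme. Hydroxyguanidines are prone to oxidation and decomposition under such conditions, and we have reason to worry most about the doubly hydroxylated one. Amber glass and caps deal with light and evaporation, but they don't stop that chemistry.

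So both products could read low even if her model is exactly right. Could breakdown also produce some Nω-hydroxyarginine? That would require losing the Nδ hydroxyl from the dihydroxy compound. We can't exclude it, but we have no basis for forecasting it, and oxidation toward citrulline-like products is the more familiar route. Still, any such peak in an aged sample would be ambiguous on the very point she wants to test. We have no decay rates from which to calculate week-old levels, and avoiding the wait on the rack costs little.

She should tell them to expect roughly 200 µM Nδ-hydroxyarginine, Nω-hydroxyarginine near or below detection, and 300 µM dihydroxyarginine, with calibration extending down to low micromolar for each. To make those numbers applicable, she should freeze the supernatants at −80 °C and have them thawed just before injection. We can be confident in these as the model's values at quenching, but not after a week on the rack.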